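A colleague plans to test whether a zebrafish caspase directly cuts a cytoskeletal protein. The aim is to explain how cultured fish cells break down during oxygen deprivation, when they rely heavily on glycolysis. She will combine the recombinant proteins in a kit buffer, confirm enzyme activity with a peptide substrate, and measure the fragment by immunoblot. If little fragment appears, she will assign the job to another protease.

The usual approach is one digest in neutral buffer, and its flaw is that it can make a direct substrate look poor even when every control works. Caspase-8, for example, cuts gasdermin E weakly in standard buffer and markedly better at pH 6.5. The fish proteins may not share that preference, but oxygen-starved cells often acidify, so a pH comparison is the first thing to try against a weak result. I recommend these changes.

1. Make a buffer of 25 mM MES, 25 mM HEPES, 100 mM NaCl, 0.1% CHAPS, 10% sucrose and 10 mM fresh DTT. Adjust portions to pH 7.4, 7.0 and 6.5 at the incubation temperature. Adding the acidic portion is the most important change.
2. In each portion, incubate 2 µM substrate with and without 100 nM caspase, treating these amounts as starting points. Take samples at 0, 30 and 120 minutes.
3. At pH 6.5, add one reaction with a caspase inhibitor and another with substrate mutated at the suspected cleavage site. Both should eliminate the fragment.
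4. Compare the fraction cleaved on a single gel. If it is low everywhere, examine enzyme activity, dose and time before considering another protease.
5. Measure intracellular pH during oxygen deprivation, and deplete each candidate protease separately. Neutral buffer is the appropriate condition if the cells stay neutral.
6. If they acidify, try 5 mM ammonium chloride during deprivation to ask whether the response needs acidity. The converse test is 20 mM lactic acid alongside a non-acidifying stimulus. If acidity is responsible, hydrochloric acid should mimic lactic acid and sodium lactate should not. These treatments also affect upstream signaling, so only the purified reaction isolates cleavage.

She should go ahead with all three buffers, and attach the pH to whatever she concludes about this caspase.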